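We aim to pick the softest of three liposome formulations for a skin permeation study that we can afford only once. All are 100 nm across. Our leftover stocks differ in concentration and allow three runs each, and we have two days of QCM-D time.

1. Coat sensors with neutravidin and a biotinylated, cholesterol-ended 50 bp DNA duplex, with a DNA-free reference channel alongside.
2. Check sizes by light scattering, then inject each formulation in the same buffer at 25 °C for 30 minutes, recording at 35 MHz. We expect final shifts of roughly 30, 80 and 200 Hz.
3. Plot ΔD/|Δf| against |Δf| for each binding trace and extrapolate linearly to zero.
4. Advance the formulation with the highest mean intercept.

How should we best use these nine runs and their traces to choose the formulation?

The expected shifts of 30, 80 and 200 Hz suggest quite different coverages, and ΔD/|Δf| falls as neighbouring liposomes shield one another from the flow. Suppose, then, that all three stocks held identical liposomes. Would the outline give them the same intercept? That requires the fall to be linear, which nothing guarantees for particles moving on tethers and interacting through the liquid. If the ratio drops steeply at first and then flattens, the short trace will extrapolate high and the long trace low. The weakest binder could win on coverage alone. Fitting nearer to zero would not assure a true limit either, since the curve may still be climbing where noise takes over.

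I would therefore drop the intercepts and compare dissipation at equal frequency shift. Keep three runs per formulation, zero the signals just before binding, and overlay ΔD against |Δf| across the range all nine share, from clearly above the noise to about 30 Hz. The tether and buffer are common, so provided light scattering confirms matching sizes, a consistent separation is reasonable evidence of different softness. Advance the formulation whose curve lies highest over that range by more than the variation between runs.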